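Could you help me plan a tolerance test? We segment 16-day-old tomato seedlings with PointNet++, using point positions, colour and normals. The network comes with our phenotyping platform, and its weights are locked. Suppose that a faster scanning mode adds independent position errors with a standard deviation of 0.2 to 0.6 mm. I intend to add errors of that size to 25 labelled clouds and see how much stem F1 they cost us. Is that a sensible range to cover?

Yes, use the range you expect from the scanner. Realism is a poor guide when noise is added during training. For a network learning from a small set of young tomato clouds with colour and normals, light coordinate jitter does almost nothing, whereas 4-11% of plant height improves stem and leaf stalk segmentation. Your weights are locked, though, so the noise cannot change what the network learns. Its only job is to represent the errors you want to test.

1. Segment the 25 unaltered clouds and record stem F1 for each plant.
2. Make copies with independent Gaussian noise on each coordinate, using standard deviations of 0.2, 0.4 and 0.6 mm.
3. Pass the copies through the platform's normal processing and score them against the existing labels.
4. Subtract each plant's noisy score from its original score, and average those differences at each level.

Report the mean loss in stem F1 at 0.2, 0.4 and 0.6 mm as the cost of the extra position error.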